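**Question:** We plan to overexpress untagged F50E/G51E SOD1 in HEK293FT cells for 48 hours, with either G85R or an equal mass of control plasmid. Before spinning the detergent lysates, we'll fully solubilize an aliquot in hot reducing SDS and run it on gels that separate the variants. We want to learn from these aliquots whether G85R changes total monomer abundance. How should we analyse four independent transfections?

**Best answer:** Unequal DNA loads would be the common objection, but your control plasmid balances them. An engineered partner can also mislead by turning insoluble unprompted. This one pellets about as much as the ALS mutant A4V under your conditions, despite its soluble-looking human fluorescent fusions, so its pellet band cannot establish recruitment.

That error requires an inference from which fraction holds the protein. Your aliquot precedes the spin and counts soluble and insoluble molecules alike.

Analyse it normally. Keep the bands within the linear range, normalize to total protein, and calculate the log ratio with and without G85R for each transfection. Report the mean and confidence interval with n = 4.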